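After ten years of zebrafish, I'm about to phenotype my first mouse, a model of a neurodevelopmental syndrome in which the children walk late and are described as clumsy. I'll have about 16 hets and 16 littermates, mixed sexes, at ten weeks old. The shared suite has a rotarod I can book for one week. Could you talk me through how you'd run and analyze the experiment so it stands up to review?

I'd run an accelerating rotarod, 4 to 40 rpm over 300 s, with three trials a day for four consecutive days and at least 15 minutes between trials. That measures both initial performance and learning. Sixteen per group gives about 80% power for a difference of one standard deviation, so subtle or sex-specific effects could escape you.

The week before, handle the mice for a few minutes daily and have a colleague code their identities. Use your first booked day to practice with spare mice, because loading several lanes takes some skill. On test days, allow 30 minutes of room acclimation and keep the handler and time constant. Balance genotypes across lanes and runs, test the sexes separately, and clean and dry the rod between runs. Load at 4 rpm and start accelerating once all are walking against the rotation. Weigh every mouse, since heavier animals tend to fall sooner.

Write down your rules beforehand. I'd end a trial at a fall or 300 s, and allow one restart for a fall within five seconds. Mice sometimes cling to the rod and ride around, so note the time of the first full rotation and count rotations, but keep the clock running. Stopping there can hide a difference in holding on, while timing only falls can make it look like clumsiness. Film everything, because floor sensors miss clinging.

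The mouse is your experimental unit. Fit a mixed model to the daily means with genotype, day, their interaction and sex, plus random effects for mouse and, ideally, litter. Make the overall genotype difference in fall time your primary result, with its 95% confidence interval, then check whether it survives adjustment for weight. The interaction tests whether the learning curves differ. Also compare walking time (to the first rotation, or the trial's end if none), the time remaining after it, and rotation counts. Shorter walking fits poor coordination, whereas earlier falls with similar walking and fewer rotations suggest less ability or motivation to hold on. Show individual animals and the trial-by-trial curve, and report according to ARRIVE 2.0.

Mildly clumsy mice can have normal rotarod scores, so I'd also count foot slips on 12 mm and 6 mm beams the following week, and measure grip strength to check for weakness. If you breed another cohort, righting reflex and walking onset in pups are closer matches to the children's late walking.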